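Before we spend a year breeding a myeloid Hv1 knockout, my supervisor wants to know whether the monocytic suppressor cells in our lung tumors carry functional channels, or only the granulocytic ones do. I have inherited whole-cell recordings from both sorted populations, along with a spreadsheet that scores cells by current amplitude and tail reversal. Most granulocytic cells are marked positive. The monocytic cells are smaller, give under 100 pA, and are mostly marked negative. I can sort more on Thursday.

What does a negative mean here? With so little current, residual leak pulls tail reversal toward zero even when Hv1 is present. That spreadsheet could steer the breeding decision wrongly, so I will drop both cutoffs and record afresh.

I need strong activation delivered briefly, since prolonged pulses appear hard on these cells. That means two-second ramps, −60 to +150 mV, every 10–15 seconds from a −80 mV hold, in well-buffered impermeant solutions at pH 6.2 inside and 7.4 outside. For every sweep, I will fit the straight, subthreshold portion between −60 and −30 mV, subtract its extrapolation, and read near +145 mV.

Then comes identity. Through bath pH 6.4, 6.2 and 5.7, current should fall and threshold should climb roughly 40 mV per unit, recovering on return. A final application of 200 µM ClGBI should leave about a quarter, although that alone proves little.

These criteria are reasoned rather than validated, so pilot noise and drift will set my limits. Unstable cells go down as unscorable. Reversal measured in the granulocytic cells will add indirect support.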